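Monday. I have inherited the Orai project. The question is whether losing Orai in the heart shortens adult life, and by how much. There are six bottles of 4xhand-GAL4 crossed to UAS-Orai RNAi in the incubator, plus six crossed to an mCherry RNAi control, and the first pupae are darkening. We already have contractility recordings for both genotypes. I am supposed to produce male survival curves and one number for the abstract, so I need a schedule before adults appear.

My first thought was to collect males and count deaths, but I have to consider where else this driver acts. The hand gene is also expressed in the wing hearts, which pump hemolymph through the wings. That is probably why Orai or Stim knockdown with 4xhand-GAL4 leaves wings blistered or torn, and such flies may die stuck in the food. My mCherry controls will have normal wings, so they cannot cancel those deaths. I could overstate the cardiac deficit about 2.5-fold.

The wings therefore have to come off everyone on the day of eclosion.

I will collect daily and count age from each fly's emergence, since knockdowns may come out a day late. I will separate the sexes and record wing damage by genotype. Keeping only normal-looking males would risk selecting weak knockdown, so I will take them regardless of appearance.

That same day, under brief CO₂, I will cut both wings near the hinge with spring scissors, avoiding the thorax, legs and halteres. Controls get identical cuts and anesthesia. After recovery, the flies go to 25 °C at no more than ten per vial. Every three days I will transfer them to fresh food, score deaths and note anyone stuck. I need at least three independent cohorts of about 30 per genotype, and more if they vary widely.

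For each cohort, my number is the wingless control Kaplan–Meier median minus the wingless knockdown median. I will keep winged groups too, because their deficit minus the wingless deficit estimates the wing contribution. The 2.5 figure rests on little evidence, so I cannot simply divide by it.

Today I should also start crosses with tinC-GAL4, which spares the wings. Clipping cannot exclude other tissues, and a similar deficit with that driver would support a cardiac cause. Finally, I will compare contractility across drivers. If the milder heart defect comes with earlier death, I should suspect something outside the heart.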